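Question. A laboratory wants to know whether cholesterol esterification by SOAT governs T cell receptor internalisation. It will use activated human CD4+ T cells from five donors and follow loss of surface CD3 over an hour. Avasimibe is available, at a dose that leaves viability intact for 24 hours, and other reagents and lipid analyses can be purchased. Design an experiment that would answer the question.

Model answer. Dying cells internalise receptors poorly, but the stated dose preserves viability, so toxicity can be put aside.

The harder matter is that a chemical would be standing in for the loss of one enzyme. Showing that the enzyme's product falls proves that the chemical reached it, yet says nothing about what else was inhibited. Any other affected pathway feeding the same process is then counted towards the intended target.

Internalisation involves bending and pinching off plasma membrane, and in these cells avasimibe changes that membrane by also suppressing glucosylceramide synthase (GCS). Ceramide increases and hexosylceramide decreases, roughly as much as with the GCS inhibitor D-PDMP. Part or all of an apparent SOAT effect might therefore belong to GCS.

The laboratory should follow CD3 in parallel after vehicle, avasimibe, pactimibe and eliglustat. Pactimibe inhibits SOAT without suppressing GCS, and should be used at a non-toxic dose giving comparable ester loss. Eliglustat provides selective GCS inhibition, which D-PDMP cannot, having additional effects of its own.

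Each condition needs measurements of esters, free cholesterol, and plasma membrane hexosylceramide and ceramide. Within each donor, divide the treated hexosylceramide/ceramide ratio by the vehicle ratio. Values consistently below one suggest reduced GCS activity.

An effect shared by avasimibe and eliglustat alone points to GCS, and one shared by all three drugs may involve both pathways. SOAT is favoured if avasimibe and pactimibe alone share it, and pactimibe leaves sphingolipids unchanged.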